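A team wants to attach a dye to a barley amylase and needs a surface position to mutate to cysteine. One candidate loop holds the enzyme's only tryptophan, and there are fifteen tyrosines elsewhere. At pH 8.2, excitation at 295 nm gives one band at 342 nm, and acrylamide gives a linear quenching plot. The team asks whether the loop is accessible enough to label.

**1. Do these data justify choosing the loop?**

They do not yet, because the light may not all come from it. Some protein tyrosines have a pKa of 7-8 instead of 10.5. The ionized fraction is 1/(1 + 10^(pKa − pH)), so a pKa of 8 gives about 60% here. Tyrosinate absorbs at 295 nm and emits at 340-345 nm, making a buried tryptophan seem accessible. Mixed emission can still give one band and linear quenching.

**2. What should come before the cysteine mutant?**

Replace the tryptophan with phenylalanine and measure at matched concentration, pH and settings. Negligible emission permits the ordinary interpretation. Otherwise, titrate the variant's absorbance at 295 nm. A rise near pH 8 supports tyrosinate, once impurities and unfolding are excluded.

**3. How can the loop be assessed if the variant emits?**

Incorporate 7-azatryptophan at the site, excite at 310 nm and detect near 380 nm. Confirm that activity survives and that unlabelled enzyme gives no band. An anisotropy correlation time near 1 ns indicates mobility, which supports accessibility without proving it.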